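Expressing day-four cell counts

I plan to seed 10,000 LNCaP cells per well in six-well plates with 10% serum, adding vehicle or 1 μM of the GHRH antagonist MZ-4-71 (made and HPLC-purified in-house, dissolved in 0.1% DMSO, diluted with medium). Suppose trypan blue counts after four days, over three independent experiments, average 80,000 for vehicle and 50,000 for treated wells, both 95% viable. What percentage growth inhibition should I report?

A peptide purified in-house by HPLC is usually a trifluoroacetate salt, and the vehicle wells will lack that counterion. However, with several counterions per molecule, 1 μM peptide brings only roughly 5–10 μM trifluoroacetate. That is negligible for the pH of buffered medium and very unlikely to remove over a third of the cell yield. The DMSO is at most 0.1% and is shared with the vehicle wells, so the comparison stands.

The usual calculation from final counts is (80,000 − 50,000)/80,000 × 100 = 37.5%. Equal viability of 95% leaves that ratio unchanged, and it fits slower proliferation better than overt killing. If you instead subtract the 10,000 cells seeded, the net gains are 70,000 and 40,000, giving about 43% inhibition of net growth, so state which definition you use.

Report that 1 μM MZ-4-71 inhibited growth by 37.5%, defined as the reduction in day-four cell number relative to vehicle. Calculate this within each experiment and give the mean and standard deviation for the three.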